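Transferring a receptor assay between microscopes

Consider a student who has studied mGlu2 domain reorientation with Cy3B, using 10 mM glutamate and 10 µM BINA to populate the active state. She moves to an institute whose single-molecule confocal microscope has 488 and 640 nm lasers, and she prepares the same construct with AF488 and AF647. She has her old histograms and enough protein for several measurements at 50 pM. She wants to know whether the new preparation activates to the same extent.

Under 488 nm light, a solution containing BINA gives a fluorescent background that is not troublesome with green excitation. At 10 µM, the student would have 200,000 ligand molecules for every receptor, so even a feeble glow could mask the brief flash of a passing protein. Unchanged pharmacology therefore does not make the recipe transferable.

Her essential move is to use 1 µM BINA. When glutamate is saturating, that concentration still drives full reorientation while allowing bursts to stand out. She keeps 50 pM receptor and 10 mM glutamate, and takes BINA from a stock diluted tenfold to hold the solvent constant. A suitable medium is buffered saline, pH 7.4, with 0.005% LMNG, 0.0005% CHS and 0.005% GDN.

Before spending protein, she measures blanks with and without ligand at the intended laser power. Knowledge of this background rests on a qualitative observation from one microscope, and its magnitude and physical source are unsettled. If her search permits at most 0.16 ms between photons, the blanks must be far below the reciprocal, about 6 kHz.

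She then records bursts and treats each channel in each condition separately:

corrected counts = raw counts − background rate × burst duration.

Without this step, excess donor counts depress apparent FRET and inflate stoichiometry. The arithmetic cannot retrieve events lost in noise, which is why the dose comes down first.

To verify saturation, she asks her former laboratory to compare active fractions at the two doses on the Cy3B reorientation sensor. Domain closure would be uninformative, because glutamate alone closes most domains. Any later change of detergent, agonist or variant calls for another check, and a redder donor is needed if no saturating dose is dim enough.

Finally, she compares the preparations by state populations, since efficiencies differ between dye pairs, and lists the BINA concentration beside each.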